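Scores can rank groups by a trait that nobody meant to measure. A protein interaction predictor can top an accuracy table by naming proteins that bind themselves. These are unusually safe bets, so its lead says little about its ability to discover new partners.

Similarly, legume gels set by heat with calcium can seem to have weak protein networks when crushed. Trapped air is probably responsible for the softness. In both cases, the competitors differ in a side ingredient of the score.

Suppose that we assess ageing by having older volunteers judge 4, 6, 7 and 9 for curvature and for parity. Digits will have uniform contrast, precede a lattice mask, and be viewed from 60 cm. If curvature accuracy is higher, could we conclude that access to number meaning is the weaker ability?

These scores may also have a side ingredient. Uneven visibility would distort accuracy as air distorts hardness, and provide safe bets as self-pairs do. If the lattice hides 4 and 7 best, guessing "straight" on unseen trials helps curvature but not parity, probably mimicking a deficit in meaning. Identical displays don't exclude this, so equalise detection before concluding anything.

1. Run present/absent trials, half blank, with the intended mask at delays spanning chance to ceiling.
2. Calculate d′ per volunteer and digit, and compare at intermediate delays.
3. Check whether the poorly detected digits share an answer.
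4. Adjust individual contrasts, retest, and use the final settings for both judgements.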